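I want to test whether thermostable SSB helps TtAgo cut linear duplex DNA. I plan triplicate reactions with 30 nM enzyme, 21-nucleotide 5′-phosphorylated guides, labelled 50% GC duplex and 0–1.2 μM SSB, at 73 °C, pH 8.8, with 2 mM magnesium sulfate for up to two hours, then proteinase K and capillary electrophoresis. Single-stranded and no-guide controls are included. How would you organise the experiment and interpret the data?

I'm thinking first about access to the target. TtAgo needs unpaired DNA, and a 50% GC duplex of ordinary amplicon length should be mostly paired at 73 °C, with transient openings that SSB could stabilise.

Could slow cutting without SSB be missed, making it look essential? If 5% cleavage is detectable, two hours would reveal a half-time as long as roughly a day, so anything hidden would be very slow. Shorter guides might work faster, but 21-mers are functional, the same guides are used throughout, and the single-stranded control verifies them. That limits a claim of absolute necessity, but doesn't affect whether SSB helps.

I'd also expect that excess SSB could bind free guides or cover the target. Preloading reduces the first effect, while the titration and single-stranded control would reveal inhibition.

I'd load TtAgo with each strand's guide separately for about 15 minutes at temperature, then add roughly 5–10 nM duplex with 0, 0.15, 0.3, 0.6 or 1.2 μM SSB, keeping storage buffer constant. I'd sample at 0, 5, 15, 30, 60 and 120 minutes, running the single-stranded and no-guide controls with and without SSB. Ideally each strand would carry a different dye, since denaturing electrophoresis reports strands individually. I'd plot correctly sized product as a fraction of each dye's total signal and compare initial rates.

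I expect little duplex cutting without SSB and more as it increases, possibly levelling off or falling at the top. Guide-dependent stimulation on duplex, without a comparable gain on single strands, would show that SSB helps under these conditions, most likely by improving strand access.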